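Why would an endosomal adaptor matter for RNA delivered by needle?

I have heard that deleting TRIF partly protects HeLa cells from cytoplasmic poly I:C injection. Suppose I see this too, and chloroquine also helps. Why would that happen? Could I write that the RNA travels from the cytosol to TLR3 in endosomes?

The protection is real, but that route is unproven. HeLa cells need TRIF alongside PKR to die quickly and completely after this injection, and blocking endosomal acidification reduces the death.

We know why the two matter together. TRIF signalling by itself kills few cells. PKR makes it lethal, at least partly by reducing cFLIP and thereby releasing a brake on caspase 8. Activating PKR alone kills roughly half, and adding poly I:C to the medium takes that to almost all.

How the injected RNA engages TRIF is less clear. It may reach endosomal TLR3, possibly after leaking into the medium. Alternatively, a cytosolic sensor could use TRIF, with chloroquine protecting through a side effect.

Knock down TLR3 and ask whether it protects as much as TRIF knockdown. Expel the same RNA dose beside PBS-injected cells and score nuclear IRF-3 to test for leakage. Stain stress granules under chloroquine to confirm that PKR still responds. Write "TRIF-dependent and chloroquine-sensitive" for now, and run those controls before proposing a receptor or route.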